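A ring-shaped clamp holds a polymerase on DNA. In reconstituted yeast mismatch repair, a sensor protein binds that ring too, and a slight excess of sensor almost abolishes the polymerase's background product, possibly by monopolising the clamp. If so, extra clamp should restore it.

On agar, a bacterium can turn a distant fungus yellow, but the colour barely shows when the fungus grows thickly, perhaps because the inducer is spread among too many cells. In each case, a poor showing may reflect a smaller portion of something limited.

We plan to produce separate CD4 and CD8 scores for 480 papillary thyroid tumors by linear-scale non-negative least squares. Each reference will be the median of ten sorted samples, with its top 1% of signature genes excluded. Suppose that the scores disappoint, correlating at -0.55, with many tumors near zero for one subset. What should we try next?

These scores are portions too. The expression common to T cells is limited, like the clamp or inducer, and two similar profiles divide it. The resemblance is one of logic only, and reducing the crowd by merging subsets would sacrifice the distinction that we want. What can tilt this division is squared error, under which a residual ten times larger weighs a hundred times more. The reference that better fits an outsized gene gains signal, and the other subset may falsely appear absent.

A handful of genes overexpressed in the tumors can therefore produce r ≤ -0.3 even with well-trimmed references. Address them before interpreting or merging the scores.

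1. Record the most expressed remaining signature gene in each tumor.
2. Delete every recorded gene from all tumors and references.
3. Refit, and repeat until r exceeds the heuristic cutoff of -0.3.
4. Report the deleted genes and both correlations, and compare with subset staining where possible.
5. Report combined T cells if the anticorrelation persists or the distinguishing markers run out.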